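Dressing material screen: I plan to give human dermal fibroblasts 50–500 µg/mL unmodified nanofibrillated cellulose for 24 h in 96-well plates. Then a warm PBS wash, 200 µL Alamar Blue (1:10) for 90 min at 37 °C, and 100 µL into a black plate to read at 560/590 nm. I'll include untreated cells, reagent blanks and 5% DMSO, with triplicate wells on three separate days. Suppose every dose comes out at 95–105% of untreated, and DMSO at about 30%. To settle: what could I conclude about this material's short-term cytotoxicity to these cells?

Alamar Blue measures the reduction of resazurin to fluorescent resorufin, so the signal reflects the number of living cells and their metabolic activity. DMSO at about 30% shows that the assay can register injury, and agreement over three days makes a chance result unlikely.

Could leftover fibrils or medium distort the reading? To conceal toxicity, they would have to add signal that replaced what damaged cells had lost. Unmodified cellulose has very little reducing capacity under these mild conditions and negligible fluorescence at 560/590 nm. The wash removes most of the spent medium and loose material, and transferring 100 µL to a fresh plate leaves the cells and most adherent fibrils out of the light path. Any remaining medium is common to treated and untreated wells, while the blanks cover the reagent's own background.

The pattern also argues against interference. Dye binding or quenching would tend to lower the readings, making the material look more toxic. An artefact that raised them would have to cancel real cell loss almost exactly at every dose across a tenfold range, on all three days. That is too improbable to change the interpretation.

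Values of 95–105% are within ordinary well-to-well variation, show no meaningful dose response, and lie well above the 70% viability threshold conventionally used to flag cytotoxicity in medical device materials.

I could conclude that this unmodified nanofibrillated cellulose shows no detectable cytotoxicity to human dermal fibroblasts at 50–500 µg/mL over 24 h, as measured by metabolic activity. It would pass this short-term screen.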